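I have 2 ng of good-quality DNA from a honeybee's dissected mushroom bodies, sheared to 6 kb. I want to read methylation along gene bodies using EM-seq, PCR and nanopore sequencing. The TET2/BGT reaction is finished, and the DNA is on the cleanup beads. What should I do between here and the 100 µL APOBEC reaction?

Elute in 6.6 µL, add 13.4 µL formamide (about 67%), hold at 80 °C for 10 minutes and chill at once. Add the deamination reagents without a cleanup, as APOBEC works in the resulting 13.4% formamide.

The usual 20% at 85 °C yields less library from scarce, long DNA, probably because heat breaks strands that PCR then cannot copy. Extra formamide separates them with less heat. Complexity appears to improve too, though that is less certain, so compare duplicates under both conditions at equal depth when you have spare DNA.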